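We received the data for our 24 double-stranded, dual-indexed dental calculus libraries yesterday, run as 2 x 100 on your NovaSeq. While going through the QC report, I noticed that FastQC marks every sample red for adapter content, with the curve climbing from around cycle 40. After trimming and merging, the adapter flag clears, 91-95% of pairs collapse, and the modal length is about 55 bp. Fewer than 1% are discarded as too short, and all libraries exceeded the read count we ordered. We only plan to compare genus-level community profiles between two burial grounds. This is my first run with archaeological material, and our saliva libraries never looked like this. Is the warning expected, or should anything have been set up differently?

Yes, the warning is expected, and nothing needed setting up differently. Ancient DNA is so short that a 100-cycle read usually runs through the insert into the adapter, whereas your saliva inserts were probably longer than the reads. A 55 bp mode and 91-95% merging are typical of calculus, and losing under 1% as too short shows that you have very little adapter dimer.

Carry on with the merged reads, using a minimum length of 30-35 bp. MetaPhlAn or Kraken2 with Bracken will both serve at genus level. With MetaPhlAn, check the minimum read length, because the usual default of 70 bp would discard most of your data. With Bracken, use a database built for about 50 bp reads.

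Before comparing the burial grounds, confirm that the profiles look oral, using SourceTracker or decOM, and screen them against your blanks. Run mapDamage on one or two abundant oral species too, expecting raised C to T changes at the 5' ends unless the libraries were fully UDG treated. Then compare fragment lengths and soil content between the sites, since differences in preservation can masquerade as biology.

For future runs, 2 x 75 would be enough if it is cheaper.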